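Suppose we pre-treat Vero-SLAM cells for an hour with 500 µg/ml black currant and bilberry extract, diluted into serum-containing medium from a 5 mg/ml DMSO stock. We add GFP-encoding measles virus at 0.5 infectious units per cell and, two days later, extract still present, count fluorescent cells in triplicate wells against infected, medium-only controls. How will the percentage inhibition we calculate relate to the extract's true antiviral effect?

At first sight, fewer green cells in treated wells means less infection, so percentage inhibition should track antiviral activity. But we would also count fewer if the cells were dead or too sick to make GFP. Is that likely here? Reaching 500 µg/ml from a 5 mg/ml stock is a tenfold dilution, which leaves the cells in 10% DMSO for two days. Vero cells generally tolerate roughly 0.5 to 1%. At 10% we expect arrested growth and extensive rounding, detachment and death, whatever the extract does, and serum will not prevent it. Our medium-only controls suffer none of this, so all the solvent damage is credited to the extract.

We need a stock of about 100 mg/ml, if it dissolves, or an aqueous preparation, to bring DMSO to 0.5% or less. We also need solvent-matched controls and viability measurements on uninfected, extract-treated cells. As designed, the assay will overstate the antiviral effect, and could give nearly complete inhibition even if the extract is inactive.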